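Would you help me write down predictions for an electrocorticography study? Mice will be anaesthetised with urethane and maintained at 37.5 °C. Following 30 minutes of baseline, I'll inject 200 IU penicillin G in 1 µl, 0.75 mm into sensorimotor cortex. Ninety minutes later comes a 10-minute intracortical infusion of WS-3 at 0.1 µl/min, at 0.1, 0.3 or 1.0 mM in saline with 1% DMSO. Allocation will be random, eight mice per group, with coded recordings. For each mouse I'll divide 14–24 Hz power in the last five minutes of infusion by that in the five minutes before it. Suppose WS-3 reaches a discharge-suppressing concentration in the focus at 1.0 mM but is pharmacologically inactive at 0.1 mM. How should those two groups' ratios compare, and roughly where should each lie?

Each ratio captures the drug's effect plus anything else that changes between the two windows, so the first question is whether the focus would fade appreciably by itself. Under urethane, penicillin discharges usually become established within roughly half an hour and continue for hours. Your windows cover minutes 85–90 and 95–100, with midpoints only ten minutes apart. Even if power were halving every hour, that would bring the ratio down only to about 0.9.

The infusion adds 1 µl of fluid, but it arrives slowly, contains just 1% DMSO and enters tissue through which penicillin has been spreading for 90 minutes. It is unlikely to quench the focus. Both groups also share the same volume, vehicle and timing, so none of these should create a difference between them.

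Sharp epileptiform spikes contribute substantial power at 14–24 Hz, and making them smaller or less frequent will lower it. How far it falls depends on how complete the suppression is. As a rough illustration, if discharges supply 80% of the band's power, halving their contribution gives a ratio of 0.6, and abolishing it gives 0.2.

Predict a ratio near 1 for the 0.1 mM group, roughly 0.8–1.1 on average with more scatter among individual mice. The 1.0 mM group should lie clearly lower, at roughly 0.2–0.6 if suppression is substantial.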